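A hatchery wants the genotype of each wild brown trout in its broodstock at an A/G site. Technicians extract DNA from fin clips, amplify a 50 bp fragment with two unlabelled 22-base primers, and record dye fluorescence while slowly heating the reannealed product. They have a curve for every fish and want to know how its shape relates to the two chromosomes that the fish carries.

Let allele A make up a fraction p of the product. If strands reanneal randomly, the matched duplexes have fractions p² and (1-p)², leaving 2p(1-p) as early-melting heteroduplexes. A balanced heterozygote therefore gives 50%.

Reading genotypes straight from shape assumes this balance. Yet primers cover 44 of these 50 bases, so any neighbouring variant probably lies beneath one. Suppose it sits on the G chromosome. Even at the primer's 5' end, it can weaken annealing and delay the first copies. Those copies acquire the primer's sequence and then multiply normally, preserving the deficit.

At p = 0.8, heteroduplexes fall to 32%, and at 0.9, to 18%. The AG fish increasingly resembles AA, while AG fish without the variant look normal.

Multiple heterozygote shapes are thus a warning. Repeat the unusual samples, then sequence about 500 bp with outside primers from an unusual heterozygote, a normal one and a homozygote. Replace the assay if a primer site varies. As p approaches 1 the shoulder disappears, so sequence some apparent homozygotes too.

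These fractions are theoretical. Direct evidence is sparse, and some 5' mismatches will be harmless.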